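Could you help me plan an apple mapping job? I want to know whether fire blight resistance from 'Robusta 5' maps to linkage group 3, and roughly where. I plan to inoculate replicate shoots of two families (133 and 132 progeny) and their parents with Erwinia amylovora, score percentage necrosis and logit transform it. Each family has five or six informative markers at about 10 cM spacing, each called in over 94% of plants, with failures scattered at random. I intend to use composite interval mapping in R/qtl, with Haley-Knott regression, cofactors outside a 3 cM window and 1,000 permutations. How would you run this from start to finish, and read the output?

Haley-Knott regression approximates unknown genotypes, which matters with wide gaps or selective genotyping. With 10 cM spacing and under 6% missing at random, it should closely match full maximum likelihood, so keep it.

Average the logit scores per seedling, adjusting 0% and 100% values first, and confirm that the parents differ as expected. Code each family separately as a backcross for the 'Robusta 5' alleles, check marker order, and run calc.genoprob at 1 cM steps. View a scanone profile, then run cim, taking the 5% threshold from your permutations. A peak above it places resistance on linkage group 3. Report its position, 1.5-LOD interval, flanking markers and variance explained. Overlapping intervals between families support one shared region.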